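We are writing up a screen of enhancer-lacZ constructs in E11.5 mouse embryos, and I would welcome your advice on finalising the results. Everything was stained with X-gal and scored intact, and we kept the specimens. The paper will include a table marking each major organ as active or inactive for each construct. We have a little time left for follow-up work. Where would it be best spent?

Most people would recheck just the ambiguous embryos, but liver activity can be missed in ones that look clear-cut. The likely, though unproven, reason is the liver's natural colour and its place directly under the heart. Spend your time sectioning through both organs, beginning with enhancers that are heart-positive or accessible in fetal liver. Insist on xylene-free embedding, because xylene can wash out the blue, and confirm that known staining survives. Then search the liver cells for stain. Wherever a negative liver remains uncut, replace "inactive" with "not detected in whole mount".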